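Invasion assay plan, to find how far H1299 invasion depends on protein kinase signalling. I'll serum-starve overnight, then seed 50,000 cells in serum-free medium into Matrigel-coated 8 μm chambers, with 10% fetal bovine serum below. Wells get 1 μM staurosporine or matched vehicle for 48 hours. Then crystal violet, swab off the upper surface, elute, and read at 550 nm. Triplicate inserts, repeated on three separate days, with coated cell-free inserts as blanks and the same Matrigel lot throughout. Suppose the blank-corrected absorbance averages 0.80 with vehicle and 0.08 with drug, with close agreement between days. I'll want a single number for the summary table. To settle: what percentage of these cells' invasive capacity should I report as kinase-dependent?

The arithmetic gives 1 − 0.08/0.80, a 90% reduction in stain beneath the membrane. Reading that as lost invasive capacity requires similar numbers of living cells in both arms.

That is very unlikely here. Staurosporine at 1 μM is a standard way to induce apoptosis, often within hours, and these cells would face it for two days after serum starvation. H1299 cells lack p53, but staurosporine does not need p53 to kill. Dead cells cannot cross the Matrigel, and cells that cross early can die and detach. Meanwhile, vehicle cells that reach the serum can divide, widening the gap. Cell loss could account for the whole difference. Blanks and a common Matrigel lot do not address this, and killing would agree just as closely between days.

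The redesign needs a dose titration with viable counts and an apoptosis readout under the same medium conditions and timing. Use only exposures that keep viability near control, probably low nanomolar, and shorten the assay to about 16–24 hours if enough cells cross. Uncoated inserts would separate general motility from matrix invasion. Because staurosporine inhibits many kinases unevenly, selective inhibitors or knockdowns are needed to assign dependence to a pathway.

No kinase-dependent percentage can be reported from this design. The most the table can say is "90% less crystal violet signal with 1 μM staurosporine at 48 hours, confounded by probable cell death."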